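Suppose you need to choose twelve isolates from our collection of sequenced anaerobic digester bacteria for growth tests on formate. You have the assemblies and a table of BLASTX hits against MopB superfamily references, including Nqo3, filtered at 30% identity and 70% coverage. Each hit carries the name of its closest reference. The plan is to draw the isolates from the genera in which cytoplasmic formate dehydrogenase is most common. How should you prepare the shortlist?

Confirm the enzyme calls before ranking the genera. Apparent complex I Nqo3/NuoG subunits, which have no metal ligand, can receive a formate dehydrogenase label despite the Nqo3 reference. A genus could then reach the shortlist on the wrong genes. Evidence for this error is thin, and neither its rate nor the accuracy gained by these steps is established, but the check is cheap.

1. **Translate the filtered hits from the assemblies.** Annotated proteins may end early where a selenocysteine codon was treated as a stop.
2. **Align all hits with reference enzymes, whatever their scores.** This step matters most, because even a strong overall match does not guarantee the residue that binds the metal.
3. **Set aside hits with missing sequence between the N-terminal iron-sulfur cluster and the ligand site.** Missing data show neither presence nor absence.
4. **Record whether the site holds cysteine or selenocysteine.** Formate dehydrogenase uses one of the two, and an in-frame UGA counts as candidate selenocysteine. Do not reuse this rule for families such as NarG, which uses aspartate.
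5. **If nearly all hits pass, drop the few failures.** The remainder can go straight into the ranking.
6. **If many fail, examine the genes around a few dozen failures.** Context helps separate a wrong label from a processing error. Formate dehydrogenase partners or selenocysteine machinery call for another look at translation and alignment before exclusion. Hits beside nuo genes should be excluded, after which you should try more diverse NuoG references and check the new calls.
7. **Recalculate prevalence for each genus.** Divide the genomes with at least one passing hit by the genomes searched, so that extra copies do not raise a genus's rank.

Choose the twelve isolates from the corrected ranking, and make sure each one has a passing hit of its own.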